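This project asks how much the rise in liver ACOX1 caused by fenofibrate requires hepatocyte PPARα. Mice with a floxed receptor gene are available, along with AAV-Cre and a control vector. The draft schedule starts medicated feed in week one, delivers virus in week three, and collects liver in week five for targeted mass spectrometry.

We will revise the schedule so that deletion precedes any fenofibrate. Otherwise, ACOX1 induced beforehand could linger and be misread as a PPARα-independent response. Mice will receive virus on unmedicated feed. Once receptor loss is verified, half of each vector group will start the drug, which supplies the induced control signal. Induction will be treated minus untreated abundance, and the primary outcome will be 1 − (Cre induction / control induction). A pilot will confirm that ACOX1 rises and falls with drug exposure. Conclusions will cover induction only.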